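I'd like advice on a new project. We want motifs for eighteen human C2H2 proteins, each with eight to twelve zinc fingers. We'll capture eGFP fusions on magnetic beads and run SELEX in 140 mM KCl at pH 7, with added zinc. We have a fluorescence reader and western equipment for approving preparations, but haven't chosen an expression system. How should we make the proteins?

The usual fear is that the fingers will lose their metal during binding, but your buffer supplies zinc. I would look instead at your approval step, which rewards getting partway. Clearing a low hurdle says little about a higher one. Hormone-deficient fly larvae given cholesterol can complete one moult, probably on residual enzyme activity, and look rescued although they get no further. For you, the low hurdle is making a fluorescent, full-length chain. Choosing on that basis could lock you into a system whose products mostly select nothing.

Use wheat germ extract. For unknown reasons, it gives motifs for roughly half or more of these proteins, compared with about a sixth from HEK293 lysate and a tenth from E. coli translation. Clone into an SP6 vector with N-terminal eGFP, trying array-only versions of large proteins too. Allow 5 µL of coupled reaction per selection per cycle, and approve preparations by reproducible motifs. Turn to human cells if wheat germ fails.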